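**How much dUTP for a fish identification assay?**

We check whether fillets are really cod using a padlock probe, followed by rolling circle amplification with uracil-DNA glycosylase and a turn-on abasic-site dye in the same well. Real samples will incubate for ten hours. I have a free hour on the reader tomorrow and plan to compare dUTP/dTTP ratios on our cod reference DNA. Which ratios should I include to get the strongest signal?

**Best answer:** Your one-hour test would probably select 50–100% dUTP, which could be 25-fold or more too high for ten hours. Those mixes stay ahead for only around 100 minutes, and ones under roughly 2% tend to win eventually.

Book the reader overnight instead. Try 0, 0.5, 1, 2, 10 and 100% dUTP within a fixed dUTP-plus-dTTP pool, follow all ten hours, and keep whichever finishes highest after subtracting the 0% well. My guess is 1%, though these numbers aren't established across probes, so trust your own endpoint.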